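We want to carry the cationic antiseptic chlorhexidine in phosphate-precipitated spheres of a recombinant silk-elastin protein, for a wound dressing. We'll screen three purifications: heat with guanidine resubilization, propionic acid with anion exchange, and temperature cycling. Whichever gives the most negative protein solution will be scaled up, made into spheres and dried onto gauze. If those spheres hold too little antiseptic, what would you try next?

I would revisit the screen, because it eliminates candidates before they reach the form in which they must work. Proteins can carry traces of their preparation into an aggregate, probably through folding that affects which residues remain accessible. The leader among free chains may then finish last among particles.

Your two rejected stocks might therefore include the best carrier. With recombinant silk, acid extraction without guanidine can give the less negative solution but spheres with about double the negative zeta potential of the heat/guanidine kind, and roughly 1.7 times their doxorubicin loading. This has a narrow experimental basis, and you have changed both protein and drug, so I only suspect a reversal in your case.

To settle it, make small batches from all three stocks at equal concentration, starting with one volume of protein to ten of 2 M potassium phosphate, pH 8. Wash them thoroughly, take their zeta potentials in 10 mM NaCl, and measure chlorhexidine uptake per milligram beside that of a neutral compound. If charge is helping, the more negative spheres should gain mainly on chlorhexidine. Scale up whichever actually holds most. Should those be too coarse for the gauze, try precipitating their stock, redissolving it in 6 M guanidine thiocyanate and dialyzing. This can give smaller, smoother spheres from acid-purified silk, but any loading advantage might go too, so repeat the charge and uptake measurements afterward.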